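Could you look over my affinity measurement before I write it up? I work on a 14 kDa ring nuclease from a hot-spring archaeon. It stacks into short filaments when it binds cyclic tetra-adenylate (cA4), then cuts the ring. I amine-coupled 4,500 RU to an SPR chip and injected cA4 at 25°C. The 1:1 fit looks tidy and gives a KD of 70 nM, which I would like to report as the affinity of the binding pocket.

Your pocket may bind far more tightly, possibly by tens of times. Crowded protomers can assemble and cut cA4, and the fit counts departing products as dissociation. Don't count on stacking to tighten the value.

Couple six twofold protein dilutions, from 1 µM to about 30 nM. On each surface, run cA4 and a non-cleavable analogue whose stability you have confirmed by HPLC. Plot KD against immobilised RU. If only cA4's KD falls as density drops, turnover is indicated. Report its low-density plateau, checking that the analogue agrees. Without a plateau, report an upper bound.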